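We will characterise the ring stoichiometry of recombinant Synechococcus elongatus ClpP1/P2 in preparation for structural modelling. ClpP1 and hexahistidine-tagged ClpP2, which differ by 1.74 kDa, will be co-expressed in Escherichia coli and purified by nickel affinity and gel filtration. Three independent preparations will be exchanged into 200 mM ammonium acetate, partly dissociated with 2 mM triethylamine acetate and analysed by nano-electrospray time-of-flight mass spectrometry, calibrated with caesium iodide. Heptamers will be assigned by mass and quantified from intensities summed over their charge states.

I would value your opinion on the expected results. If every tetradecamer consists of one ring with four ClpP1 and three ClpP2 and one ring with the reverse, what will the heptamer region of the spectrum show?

Each tetradecamer that splits releases one ring of each composition, so even partial dissociation produces them in equal numbers. For the proportions to mislead despite good calibration and agreement between preparations, one ring would have to fall apart, aggregate or ionise preferentially afterwards. A twofold skew would require losing half of one population relative to the other. That seems unlikely under such mild conditions for rings differing by one homologous subunit and about 1% in mass, although a modest imbalance is plausible. Substantial breakdown should also produce monomers or smaller oligomers.

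Calibration also cannot tell you whether adducts will merge the two species. Taking a rough ring mass of 160 kDa and charges of 20–28, corresponding peaks will be about 60–90 m/z apart, against roughly 200–400 between successive charge states. Reasonable desolvation should resolve them.

You should therefore see two interleaved charge-state series, appearing as doublets at roughly m/z 5,500–8,000. They will deconvolute to masses 1.74 kDa apart, matching four ClpP1 with three ClpP2 and three ClpP1 with four ClpP2. Their summed intensities should be approximately equal, with no appreciable signal from other heptamer compositions.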